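Streptozotocin is meant to remove insulin-producing cells while leaving their neighbours alive. In cultured mouse islets, a modest increase in dose wipes out the neighbours too, by an unknown route. Anyone counting total deaths would wrongly assign them all to the intended target.

A fragment of the protein AKAP9 is meant to test whether neurons need that protein at the Golgi to regrow axons. Expressed for days, it reduces survival, and dead neurons sprout nothing. With either tool, too much exposure lets general injury pass for a specific finding.

**Exercise**

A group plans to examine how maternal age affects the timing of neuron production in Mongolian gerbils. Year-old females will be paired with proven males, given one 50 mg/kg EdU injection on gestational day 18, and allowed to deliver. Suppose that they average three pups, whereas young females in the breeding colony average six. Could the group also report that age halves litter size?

**Solution**

One group bears an extra exposure of unverified safety, and whatever it destroys will be charged to the factor under study. The amount of EdU raises the islet problem, and the days until birth raise the neuron problem. Any embryos lost to the label would exaggerate the effect of age, so the claim is unsupported.

In rats, a single EdU dose beyond about 25 mg/kg can bring litters below untreated averages, probably through damage to dividing cells. Doses of 10 to 25 mg/kg give clear neuronal labelling with little loss. That justifies suspicion in gerbils without establishing their limit. Before recruiting more females, compare vehicle, 10 and 25 mg/kg in dams of the same age, counting lost litters as zero. Choose a dose that preserves both births and signal, and give it to young and old alike.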